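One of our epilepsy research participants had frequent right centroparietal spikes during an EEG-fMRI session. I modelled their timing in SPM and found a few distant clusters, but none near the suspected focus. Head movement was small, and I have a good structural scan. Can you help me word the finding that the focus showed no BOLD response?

Hold that sentence until you have viewed the model's mask over the structural scan. Recording equipment, most likely the wires, can shade the functional images until real cortex fails SPM's default intensity cutoff. Untested tissue then looks exactly like unresponsive tissue.

Measure how much of the suspected focus is included, and examine the mean functional image there. If it is dim and excluded but retains signal, refit with a reduced intensity cutoff and an explicit brain mask, then confirm inclusion. If nothing usable remains, write "not assessable" instead of "no response".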